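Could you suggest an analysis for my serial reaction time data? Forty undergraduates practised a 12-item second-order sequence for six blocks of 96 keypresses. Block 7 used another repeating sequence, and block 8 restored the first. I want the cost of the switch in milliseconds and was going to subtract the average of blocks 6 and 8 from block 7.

That probably understates it twice over. People start adapting within two or three cycles, lowering block 7, and need about as long to readjust, raising block 8.

Plot median correct reaction time per cycle. For initial cost, subtract block 6's closing cycles from trials 3–26 of block 7. For adaptation, subtract block 7's last 24 trials from that early window, then remove block 6's equivalent difference. Treat block 8's first three cycles separately as recovery.

These windows are unvalidated, so also report your planned score, preferring it if block 7 is flat.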